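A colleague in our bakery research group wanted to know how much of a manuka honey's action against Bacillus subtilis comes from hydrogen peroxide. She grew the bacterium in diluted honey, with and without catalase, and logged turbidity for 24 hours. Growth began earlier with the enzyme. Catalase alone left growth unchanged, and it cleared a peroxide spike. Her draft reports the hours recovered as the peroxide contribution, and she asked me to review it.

Crediting all catalase rescue to peroxide can overstate it, because catalase can also weaken inhibition by manuka's methylglyoxal (MGO). Neither of her controls would reveal this. She should run artificial honey with matched MGO, identically diluted, with and without catalase. Comparing delays over 24 hours is right, since sub-inhibitory manuka mainly lengthens lag. Unless catalase recovers more hours in honey than in the MGO control, beyond replicate error, she has not shown a peroxide contribution. Evidence on this effect is thin, so she must measure its size herself.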